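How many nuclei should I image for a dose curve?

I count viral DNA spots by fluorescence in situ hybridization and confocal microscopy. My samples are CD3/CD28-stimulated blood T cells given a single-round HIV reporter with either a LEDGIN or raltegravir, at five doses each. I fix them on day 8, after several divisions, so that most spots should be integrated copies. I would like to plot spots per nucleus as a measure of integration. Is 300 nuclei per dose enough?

The detail that stands out is eight days of division with a drug that can also silence proviruses. Primary T cells expressing the reporter appear to be outgrown, so vehicle cultures lose spots while LEDGIN cultures retain their quiet copies. Your curve could flatten or reverse however many nuclei you image.

Get the integration curve from a harvest around day 3, using nested Alu-LTR qPCR normalized to a single-copy gene and then to vehicle. Simply imaging earlier would count unintegrated DNA too. Repeat the qPCR on those cultures around day 7, and divide late by early copies at each dose. That retention, divided by vehicle retention, is the factor by which waiting inflates residual integration. If it increases with dose, your images measure persistence.

Include uninfected slides, since background is roughly 0.1 to 0.2 spots per cell. If late spots fall with raltegravir but not with the LEDGIN, selection is likelier than leftover unintegrated DNA. The outgrowth explanation is an inference from few donors, so check retention in yours.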